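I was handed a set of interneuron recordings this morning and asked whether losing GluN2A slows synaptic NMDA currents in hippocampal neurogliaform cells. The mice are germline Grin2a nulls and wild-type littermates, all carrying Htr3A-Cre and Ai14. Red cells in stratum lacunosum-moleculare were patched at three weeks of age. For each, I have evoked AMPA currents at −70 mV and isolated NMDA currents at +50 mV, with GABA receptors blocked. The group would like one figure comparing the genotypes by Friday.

My first question is whether I can treat every red cell from a mutant as a mutant cell. I couldn't if Htr3A-Cre were deleting floxed Grin1. There, something like half of the labeled neurogliaform cells keep NMDA/AMPA ratios in the normal range, and I would need to classify them individually to avoid watering down the effect.

But that trouble requires a deletion that Cre has to carry out cell by cell. These animals inherited two null alleles, so every cell lacks functional Grin2a. Cre only supplies the color. No cell can escape, and unlabeled neighbors are just as mutant as labeled ones.

I also expect NMDA current to remain, because other GluN2 subunits still form receptors with GluN1. A large response is no reason to reassign a cell. Splitting at a ratio cutoff would merely carve up a single genotype using something closely tied to my outcome.

I'll therefore do the standard analysis.

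1. I'll match each recording to its animal and genotyping record, then hide the genotypes while I measure.
2. I'll apply the same criteria for cell identity, series resistance and baseline stability to every file.
3. I'll average each cell's NMDA sweeps and fit the decay with two exponentials. The weighted time constant is (A1 × tau1 + A2 × tau2)/(A1 + A2), where A1 and A2 are the component amplitudes.
4. I'll record both peak currents and divide NMDA by AMPA as a secondary outcome.
5. I'll compare all accepted null cells with all accepted wild-type cells, using a mixed model with a random intercept for each mouse, since several cells share an animal.
6. I'll plot individual cells and animal means, with the genotype difference and its confidence interval.

Friday's figure will have two groups, just as they asked.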